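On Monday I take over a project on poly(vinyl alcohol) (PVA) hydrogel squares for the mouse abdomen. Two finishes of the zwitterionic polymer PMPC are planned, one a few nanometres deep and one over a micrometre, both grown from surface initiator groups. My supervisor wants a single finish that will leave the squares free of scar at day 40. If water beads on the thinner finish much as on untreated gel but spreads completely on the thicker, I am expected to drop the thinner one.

Those droplet results are just what I should expect, and the thinner finish is the one to keep. For PVA in the mouse abdomen, nanometre PMPC prevents encapsulation at 40 days while scarcely changing wetting. Micrometre PMPC, for all its perfect wetting, ends up inside a capsule several times thicker than the one around untreated gel. I can't give my supervisor a confirmed mechanism for the protection, but the choice doesn't depend on having one.

I need to make sure the thin preparation includes free initiator, since that holds the chains short. I'll use 50 mM 2-hydroxyethyl 2-bromoisobutyrate with 500 mM monomer, 50 mM CuBr₂/tris(2-pyridylmethyl)amine (1:4) and 10 mM NaBr in water. After at least 30 minutes of argon bubbling come 20 hours at 365 nm and a thorough wash.

Water would behave much the same on a failed graft as on a good one, so surface phosphorus will be my evidence of coating.

I'll book thin-finish, untreated and initiator-only squares for 40 days of implantation, and sign off on the finish if its capsules are rarer and thinner than those on untreated gel.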